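In at least one dissolution DNP setup, ring-15N nicotinamide polarized with trityl keeps up to about 13% polarization through a 20-second transfer in ordinary water at pH 12–13, but gives no observable signal at pH 7.5–8. With a pKa near 3.4, neutral buffer looks safe, yet it can cost you the entire ring signal. Results differ between labs, and signal reportedly survives near pH 6 elsewhere, so check your own system.

**Why go so far above the pKa?**

The ring nitrogen's T1 keeps rising, from about 25 seconds in pH 8–9 medium to 40–45 seconds at pH 13. The neutral signal is likely lost at low field in transit. Proton exchange at the ring nitrogen is a possible but unproven cause, and binding to trace metals or other relaxing species could also explain it.

**Can I use D2O or a transfer magnet instead?**

Neither rescues neutral transfer in this setup. In base, a transfer magnet is unnecessary, and D2O reportedly offers no benefit.

**What should I do by default?**

Dissolve about 50 mg of sample in 4 mL of pH 13 medium containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. Transfer at pH 12–13. If T1 is short, use 8 mL, which halves the concentration and gives a gain that may depend on the instrument. The solution is not biocompatible and slowly hydrolyzes to nicotinate.

**What if I need neutral pH?**

At the magnet, add about 10 μL of concentrated HCl to 500 μL of solution, shake vigorously for about 4 seconds and acquire at once. Adjust the acid volume on an unpolarized sample first, since it can overshoot. Expect to lose about 80% of the polarization, although losses range from roughly half to 97%.

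**Does every nitrogen need base?**

No, nicotinamide's amide nitrogen survives transfer in neutral D2O, and the methylated ring nitrogen of 1-methylnicotinamide also survives neutral transfer. The ring-signal loss affects both labeled and commercial natural-abundance nicotinamide. For other exposed ring nitrogens, the benefit of base is unproven, so run the check below.

**How do I check my own system?**

Dissolve matched samples from one batch in neutral and pH 13 media, keeping EDTA, volume, route and delay the same. If your experiment needs neutral pH, neutralize the basic sample at the magnet so that the comparison includes that loss. Compare the ring-15N signals and confirm the final pH, repeating if you can. If neutral transfer gives a usable signal at least as strong, stay neutral. If the basic route is clearly better and leaves enough signal for your experiment, transfer in base.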